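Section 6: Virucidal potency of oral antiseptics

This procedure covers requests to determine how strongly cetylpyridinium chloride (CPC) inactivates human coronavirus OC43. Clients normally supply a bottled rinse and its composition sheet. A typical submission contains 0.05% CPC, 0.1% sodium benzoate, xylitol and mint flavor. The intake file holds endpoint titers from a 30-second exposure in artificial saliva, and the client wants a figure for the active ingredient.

1. Flag aromatic or hydrophobic anions on the sheet, because they can inhibit cationic surfactants. With benzoate present, a rinse may fall short of CPC alone by orders of magnitude.
2. Compare amounts using mM = 10,000 × percent (w/v) / molecular weight, since percentages obscure molar excess. Here, benzoate is about 7 mM and CPC about 1.5 mM.
3. Always run CPC alone, CPC with each flagged ingredient, the rinse and, if available, its vehicle. Only these comparisons separate potency from suppression. Match concentration, pH, soil and time.
4. End contact with size-exclusion spin columns, then check recovery and cytotoxicity, which set each sample's measurable range.
5. Compute log10(control titer / treated titer) against identically processed controls. A drop beyond replicate variation identifies an inhibitor. Shorten contact if both arms reach the detection limit, which hides differences.
6. Compare the rebuilt mixture with the rinse, because a mismatch suggests further interactions or different CPC content.
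7. Report the CPC-only value as its potency. Evidence on benzoate is narrow, so measure its effect for each submission.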